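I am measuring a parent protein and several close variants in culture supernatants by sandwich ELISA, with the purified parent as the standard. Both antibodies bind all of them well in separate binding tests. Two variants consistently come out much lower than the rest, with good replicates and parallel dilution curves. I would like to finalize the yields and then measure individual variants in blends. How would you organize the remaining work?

A sandwich signal depends on both the amount of protein and how readily it is detected after capture. Separate binding tests miss the second factor, which can put a variant out by something like fourfold. Capture may reshape a remote epitope, or glycosylation may restrict access. Evidence on the cause and frequency is sparse, and a constant bias leaves replicates and parallelism looking perfect, so you need to check your own proteins.

1. Make a standard for every variant, as this matters most. Purify each from the same host and process as your samples, and assign its concentration independently, for example by A280.
2. Put all the dilution series on one plate in sample matrix. Fit four-parameter logistic curves and assess parallelism.
3. For each variant, work out r = apparent concentration against the parent / known concentration.
4. Report yields from matched standards. Convert existing readings to reading / r only where r is stable across dilutions. The parent standard remains usable wherever r is within your tolerance of one.
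5. Confirm that you recover known additions at about five levels across several days.

If standards are unavailable, compare yields by stained-gel densitometry. Leave the expression conditions alone unless the shortfall survives one of these checks.

Blends additionally require a selective assay. Use a target-specific antibody if you have one. Otherwise, capture both variants, mask the unwanted one with unlabelled antibody, wash, and apply a labelled detector that recognizes both. You need a blocker that competes with the detector, persists on the unwanted variant and dissociates rapidly from the target. If no antibody discriminates between them, blocking cannot work.

Because some detectors evade masking, screen capture antibody, antigen, blocker and detector in succession by biolayer interferometry. Finally, titrate the blocker until the unwanted variant by itself matches the blank, and confirm target recovery at several blend ratios.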